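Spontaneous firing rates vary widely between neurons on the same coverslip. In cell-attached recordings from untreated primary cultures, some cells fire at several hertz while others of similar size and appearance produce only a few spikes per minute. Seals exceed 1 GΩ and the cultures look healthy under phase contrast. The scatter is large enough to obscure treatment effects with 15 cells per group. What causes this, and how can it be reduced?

Most of this scatter is probably real. Firing rates in healthy cultures are roughly lognormal and can span a hundredfold range, because similar-looking neurons differ in cell type, excitability and synaptic input. Network bursting adds sampling noise, since a short recording may catch a burst or a lull. The pipette can also provoke firing through membrane stretch or current passed across a tight seal. Approaching and sealing can set off a calcium wave that leaves some nearby neurons more excitable for minutes.

To separate these, record a few cells for ten minutes from sealing and bin spikes by minute. Stable but different rates indicate biology, alternating bursts and silences indicate undersampling, and a rate that climbs, or starts high and settles, suggests the pipette.

Fill pipettes with bath solution, approach with minimal pressure, hold at the potential giving zero current, and try loose seals of 10 to 50 MΩ if sealing changes the rate. The wave is mechanically triggered and can still occur, so as a precaution, wait ten minutes after the latest seal or failed attempt before counting spikes. Record for at least five, and match temperature, density, culture age and time since feeding. Labelling interneurons helps separate cell types.

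The biggest gain comes from design. For acute treatments, record baseline, drug and washout in the same cell, with vehicle controls. For chronic treatments, use sister coverslips from at least four preparations and analyse spike counts with a negative binomial mixed model, retaining quiet cells. Fifteen cells per group will reveal only large effects, so smaller ones are better pursued with calcium imaging or multielectrode arrays.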